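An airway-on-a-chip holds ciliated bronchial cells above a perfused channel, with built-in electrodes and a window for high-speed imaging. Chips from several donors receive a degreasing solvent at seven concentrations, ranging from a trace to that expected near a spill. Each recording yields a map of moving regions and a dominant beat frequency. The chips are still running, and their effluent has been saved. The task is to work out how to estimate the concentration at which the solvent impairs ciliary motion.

Classify each chip as surviving or destroyed by independent assays before fitting either video measurement. The reason follows from how the measurements arise.

Each pixel records brightness over time. Active area is the fraction of pixels that fluctuate enough, and frequency is the dominant rate of those same fluctuations. Neither calculation asks what is moving. Once tissue dies, other motion, possibly from debris or detached cells, can supply both numbers. An area threshold can therefore pass a dead chip, flattening or reversing the curve and understating toxicity.

It follows that validity needs separate evidence from the filmed chips. Assay lactate dehydrogenase (LDH) in effluent collected before filming. Afterwards, wash, measure resistance, run resazurin and fix representative chips for histology. Subtracting background and scaling to vehicle chips of the same donor and run gives:

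Viability (%) = 100 × (sample − blank)/(vehicle − blank).

Single assays also mislead, since mild stress can raise resazurin signal and leaky tissue can recover. Hence resistance or LDH alone never justifies exclusion. Call a chip destroyed when low viability coincides with high LDH, barrier collapse or histological cell loss. No cutoff is validated, so begin at 50%, compare with pilot histology and lock it.

Because both readouts share a source, remove destroyed chips from both fits. Plot them distinctly and list them by concentration as cytotoxic. In survivors, small active areas reflect impairment and stay in. Frequency requires area above the noise floor and visible beating, and is otherwise not quantifiable. If too few concentrations remain, give the highest without an effect and the lowest with one.

This rule rests on limited evidence, so test it on your chips. Plot both readouts against viability, watch any rebound videos, and refit at 30%, at 70% and without exclusions. Finally, compare the effect concentration with those for resistance and LDH, since injured tissue can keep its normal frequency.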